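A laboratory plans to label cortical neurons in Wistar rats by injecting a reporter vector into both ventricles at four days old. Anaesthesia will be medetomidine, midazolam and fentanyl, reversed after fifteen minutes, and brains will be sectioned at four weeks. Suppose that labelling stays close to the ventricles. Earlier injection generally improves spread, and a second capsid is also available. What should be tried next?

The obvious move, injecting earlier, also changes the age at which the animal meets the drugs. A regimen tolerated at one stage of development may be dangerous shortly before it, probably because breathing and circulation are still maturing. Such harm can emerge long after the animal wakes.

Here, moving to the day of birth might sacrifice whole litters for better spread, while prompt waking persuades the operator that all is well. In rats this is only a suspicion. It comes from mice, in which this reversed mixture at standard doses kills pups younger than about 48 hours, although those aged 48-72 hours tolerate it. The youngest wake within minutes and die 12-24 hours later. That boundary cannot be assumed for another species.

Therefore keep the age, and try the second capsid, a higher titre or different injection sites, checking coverage histologically. If earlier injection proves essential, seek approval for another anaesthetic. Pilot any younger age in a few pups beside untreated littermates, checking breathing, colour and milk spots for at least 24 hours, including overnight, before committing further litters.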